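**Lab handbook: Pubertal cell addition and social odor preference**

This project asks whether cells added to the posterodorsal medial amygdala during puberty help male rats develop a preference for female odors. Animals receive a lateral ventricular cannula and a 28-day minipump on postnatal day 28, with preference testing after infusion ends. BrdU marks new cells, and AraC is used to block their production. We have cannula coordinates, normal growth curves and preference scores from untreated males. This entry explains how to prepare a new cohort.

1. **Inject the BrdU, and require proof of amygdala knockdown before starting a behavioral cohort.** From the ventricle, both drugs act largely on nearby progenitors. They appear to miss the medial amygdala even over 28 days, probably through early clearance. Combining them in the pump risks nearly unlabeled controls and an ineffective treatment.

2. **Assume that our progenitors lie out of reach.** The right route depends on where they divide, which we have not established. The evidence on reach is qualitative and defines no safe distance, so we check directly.

3. **Implant pilot animals with AraC or vehicle pumps containing no BrdU.** The inhibitor needs its own test, because correcting the labeling can still leave suppression near zero.

4. **Give both groups intraperitoneal BrdU each day of the infusion.** Choose the lowest once-daily dose within 50–200 mg/kg that labels reliably, and compare weights with our growth curves. This range comes from general practice, and the dose must not impair growth.

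5. **Count the medial amygdala and the anteroventral periventricular nucleus in every brain.** The latter is our positive control for AraC delivery. Record the counts as relative, because daily injections capture only a share of divisions.

6. **Calculate 1 − (mean AraC count ÷ mean vehicle count) for each nucleus.** Pooling regions could hide a failure in the amygdala. Allow enough animals to detect partial knockdown, since even periventricular counts may fall by only about a third during puberty.

7. **Let the pattern decide the next move.** Proceed when both nuclei show knockdown. When neither does, examine delivery and dose. When only the control does, the pump works but probably misses our progenitors, so validate a local infusion or change targets.

8. **Report knockdown beside the behavioral results.** Unchanged preference says nothing about new amygdala cells without demonstrated local loss. Altered preference also needs care, because ventricular AraC affects several regions together.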